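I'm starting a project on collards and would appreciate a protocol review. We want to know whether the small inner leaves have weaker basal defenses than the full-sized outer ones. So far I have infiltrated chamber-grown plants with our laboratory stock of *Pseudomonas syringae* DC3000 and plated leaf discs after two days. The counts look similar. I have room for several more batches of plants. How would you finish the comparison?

Add an existing coronatine-deficient derivative of DC3000 and make it your main readout. In Arabidopsis, wild type can reach the same population in young and mature leaves while the mutant exposes weaker resistance in the young ones. The likely, though unproven, reason is that coronatine activates jasmonate signaling and restrains salicylic acid defenses. This happens inside the tissue, so neither infiltration nor extra replication avoids it.

Results differ across labs, and virulent bacteria do not conceal age effects in every host. Use these steps to find out what happens in collards.

1. Take both ages from the same plants. Mature leaves should be full-sized without senescence. Young leaves should be dividing over more than half their area, which you can assess with a division marker such as cyclin B1. Merely expanding leaves are intermediate.
2. Run a pilot with both strains to estimate the effect and adjust replication. The settings below come from Arabidopsis.
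3. Infiltrate mutant and parent into separate leaves at OD600 0.0002 in 10 mM MgCl₂. Plate some discs immediately to confirm equal delivery.
4. After 48 hours, collect eight samples per age and strain, each containing four discs from separate leaves. Complete three independent experiments.
5. For each strain, compute D = mean log₁₀ CFU/cm² in young leaves minus that in mature leaves, with a confidence interval. Test the age × strain interaction.
6. Spray separate plants with water or 50 µM benzothiadiazole, a salicylic acid analogue, and measure PR1 expression at 24 hours. Stronger induction in mature leaves would independently support a defense difference, without proving its mechanism.

Positive D for the mutant and near-zero D for the parent would mean that the outer leaves have extra resistance which DC3000 overcomes. Until you have that comparison, report only similar wild-type growth. Those counts remain the right measure of susceptibility to DC3000 itself.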